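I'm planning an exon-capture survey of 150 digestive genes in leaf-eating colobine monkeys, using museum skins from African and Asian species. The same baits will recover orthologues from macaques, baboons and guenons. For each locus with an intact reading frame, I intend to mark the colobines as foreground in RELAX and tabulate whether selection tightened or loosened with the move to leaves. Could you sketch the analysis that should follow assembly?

Budget for three runs per locus: all colobines, African colobines alone and Asian colobines alone. Commit to that division now, since it is the deepest well-supported split in your group.

The extra runs matter because RELAX estimates one intensity parameter, K, for the entire foreground. Values above 1 mean intensification and values below 1 mean relaxation. If the two radiations have moved in opposite directions, your table could list a gene as intensified when it is significantly relaxed on one continent. Neither a similar diet nor intact reading frames rules that out.

Reuse each locus's alignment, with the identical macaque, baboon and guenon branches as reference every time. Leave the Asian branches unclassified during the African run, and vice versa. Control the false discovery rate across loci and runs, then put the three K estimates side by side.

Where the radiations point the same way, enter the colobine-wide result. Where they are significant in opposite directions, give that gene an African row and an Asian row, and omit the colobine-wide verdict.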